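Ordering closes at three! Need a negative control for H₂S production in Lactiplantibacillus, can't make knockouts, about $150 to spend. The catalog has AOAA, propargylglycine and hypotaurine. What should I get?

Get propargylglycine. The usual DL form is fine, and 100 mg is plenty for small cultures if that's what fits your budget. It irreversibly inhibits cystathionine γ-lyase and some related enzymes that are likely sources of H₂S from cysteine in Lactiplantibacillus. AOAA hits PLP enzymes more broadly and can even raise H₂S in some bacteria, probably by blocking the cysteine synthases that consume sulfide. Hypotaurine is used as a scavenger, so it wouldn't show that production had stopped.

Propargylglycine may give only partial inhibition in your strain, so pair it with true negatives that cost nothing: heat-killed cells with cysteine, and sterile medium with cysteine. Also run washed live cells without cysteine, since MRS supplies sulfur compounds of its own.

Make a 100 mM stock in water (11.3 mg/mL for the free amino acid), filter it and freeze aliquots. Try 0.1, 1 and 5 mM, preincubating washed cells for 30 minutes in phosphate buffer near pH 7 before adding 1 to 2 mM fresh cysteine. Use the lowest dose that suppresses H₂S without reducing viability. Check the final pH too, because acid production drives more sulfide into the headspace and can darken strips misleadingly.

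If there's money left, add AOAA as a fallback, starting at 0.1 to 1 mM from a neutralized stock, and confirm that it lowers H₂S in your strain before using it as a control. If neither works, the heat-killed and no-cysteine controls will still support the claim that live cells make H₂S from cysteine.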